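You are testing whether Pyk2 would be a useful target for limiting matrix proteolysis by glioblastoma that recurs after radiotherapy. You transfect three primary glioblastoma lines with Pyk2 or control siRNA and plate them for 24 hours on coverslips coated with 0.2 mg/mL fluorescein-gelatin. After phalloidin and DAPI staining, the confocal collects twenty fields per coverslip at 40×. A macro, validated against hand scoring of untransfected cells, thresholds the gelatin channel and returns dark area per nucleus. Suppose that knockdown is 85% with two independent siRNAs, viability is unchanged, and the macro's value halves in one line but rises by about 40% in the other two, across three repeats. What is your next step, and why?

Two siRNAs agree, knockdown is strong and the directions hold across three repeats, so off-target effects and sampling noise are poor explanations. It is tempting to conclude that Pyk2 has opposite roles in different tumours, but the number being compared is dark area divided by nuclei, validated only in untransfected cells.

The denominator could contribute. A 40% rise needs about 30% fewer nuclei for the same dark area, or half a missed doubling. That is possible with unchanged viability, but hard to achieve during 24 hours on gelatin in slowly dividing primary cells, unless attachment also differs.

The numerator has much more room to move. Focal digestion produces holes around a micron across, so fifty might total only 40 square microns, beneath a cell covering a thousand or more. A single patch of gelatin pulled away by that cell could outweigh them all. A cell moving ten microns an hour can also cover several body lengths overnight, spreading the same digestion into a broad, shallow trail, whereas a stationary one exhausts the thin coating beneath it. Depending on the threshold, either could score higher.

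Pyk2 regulates adhesion, contractility and migration, so knockdown could change the kind of dark area produced, and validation on untransfected cells would not catch that. Uneven coating is less worrying, since it should not track the siRNA repeatedly. None of this shows that the macro is wrong, but the halving is as exposed as the increases.

My next step would be to open the existing images, blinded, with gelatin, phalloidin, nuclei and the macro's mask overlaid, for control and knockdown in all three lines. I would score whether the counted regions are puncta, trails or tears with bright, bunched edges, noting nuclei per field alongside. I am unsure whether the reversal will survive, but confident that this afternoon's work should come before any mechanistic experiment or verdict on Pyk2.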